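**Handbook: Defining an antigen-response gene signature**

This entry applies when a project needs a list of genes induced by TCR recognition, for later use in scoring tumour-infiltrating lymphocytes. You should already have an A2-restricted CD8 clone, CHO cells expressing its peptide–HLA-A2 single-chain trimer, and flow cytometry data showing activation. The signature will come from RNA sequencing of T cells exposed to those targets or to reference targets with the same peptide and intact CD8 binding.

1. Build the reference trimer with V152E, using mature heavy-chain numbering. The customary K66A can leave recognition that hides real genes in the comparison, and can lower expression despite the tethered peptide.
2. Match stable clones to wild type at high surface HLA-A2, so that density cannot confound the signature.
3. Before sequencing, require untransfected background levels of CD107a, IFN-γ and TNF after a three-hour coculture. V152E is supported for only two specificities, so screen other helix substitutions if your clone still responds.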